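A specification fixes only some properties of a material, so repeated work with one supply can agree closely and still fail to transfer. Gold nanoclusters made in serum albumin illustrate this. They fluoresce a little more strongly when the protein retains its bound fatty acids, probably because these alter the clusters' immediate environment. Repeating the synthesis with one bottle cannot reveal that contribution, whereas adding fatty acid to defatted albumin does.

**Worked case**

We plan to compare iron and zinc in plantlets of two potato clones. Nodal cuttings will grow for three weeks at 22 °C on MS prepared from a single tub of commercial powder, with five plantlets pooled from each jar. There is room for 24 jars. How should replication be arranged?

The tub corresponds to the single bottle of albumin: anything peculiar to it enters every replicate and never appears in the error bars. The counterpart of the fatty acids is citrate, which standard MS lacks but one premix supplies at 50 µM. In Arabidopsis it can reduce iron and separate genotypes in zinc content. If potato responds likewise, which needs testing, twelve jars per clone could give a precise difference that is mistaken for a fixed trait.

Spend the jars on an addition experiment instead. Prepare four batches of MS from individual salts, and divide each into portions with 0, 50 and 100 µM citrate at pH 5.7. Two clones, three media and four batches fill the 24 places. Harvest at equal ages, calculate the ratio between clones for each metal, and test the clone-by-citrate interaction. A steady ratio suggests that citrate matters little, while a shifting one should be reported with its citrate concentration.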